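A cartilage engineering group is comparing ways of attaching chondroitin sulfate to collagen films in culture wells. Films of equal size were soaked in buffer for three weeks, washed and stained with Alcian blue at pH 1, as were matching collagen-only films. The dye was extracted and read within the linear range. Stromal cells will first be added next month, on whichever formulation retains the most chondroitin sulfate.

An extract contains dye from everything stained, so absorbance is A = background + matrix + cells. In induced stromal cultures, the last term can be large enough to disguise a poor matrix producer, and stain location must be read before quantity.

These films have never carried cells, so that term is zero. The matching collagen-only film supplies the background, which leaves:

Retained chondroitin sulfate signal = A(test film) − A(collagen-only film).

Ordinary extraction thus answers the question. Average this difference across replicates and choose the highest formulation, treating differences within the scatter as ties.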